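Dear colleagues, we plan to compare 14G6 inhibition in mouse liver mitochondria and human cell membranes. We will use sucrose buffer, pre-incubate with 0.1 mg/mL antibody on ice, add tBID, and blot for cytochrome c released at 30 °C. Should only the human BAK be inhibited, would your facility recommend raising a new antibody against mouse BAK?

Thank you for the outline. It puts two different targets through a single preparation, and such comparisons partly measure how well the preparation suits each. Software has a similar problem: training gene finders with the same long stretches of flanking DNA impairs one program and spares another, for reasons still unknown.

For you, the shared choice is cold pre-incubation, and mouse BAK bears the cost. 14G6 associates with it slowly, perhaps because a loop restricts access. Once tBID is present, activation competes with binding, so you could commission a replacement needlessly.

Before ordering anything, please hold both preparations with your current antibody dose for 30 minutes at 30 °C, and add tBID afterwards. Run the iced version in parallel, and compare binding by native gel shift. Also warm samples with and without antibody but omit tBID, to confirm that your mitochondria tolerate the wait. We would expect mouse binding and inhibition to improve together, and would assess cross-reactivity only after this test.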